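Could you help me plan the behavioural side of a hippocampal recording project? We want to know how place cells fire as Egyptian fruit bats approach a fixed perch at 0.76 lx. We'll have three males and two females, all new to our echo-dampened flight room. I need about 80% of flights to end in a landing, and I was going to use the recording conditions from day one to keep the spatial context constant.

Accept one change of context and teach the task at 28 lx. Echolocation notwithstanding, bats that begin at 0.76 lx remain below your target even with about 100 flights, whereas bats with lit training quickly return to it there.

Require two consecutive lit days at 80% or above. Follow with about 90 more lit flights, because nobody can yet promise that an earlier transfer works. Keep the perch at identical coordinates and retrain at 0.76 lx. Schedule neural recordings for after each bat meets that standard again.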